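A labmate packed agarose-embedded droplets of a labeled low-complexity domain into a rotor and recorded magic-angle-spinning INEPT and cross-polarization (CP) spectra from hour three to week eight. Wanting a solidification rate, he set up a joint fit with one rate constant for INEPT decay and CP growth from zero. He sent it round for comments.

Uncouple the curves. Solid can appear within hours, so CP needs a free starting value. INEPT can dip slightly, then strengthen and sharpen for weeks, even after CP levels off. The probable reason is that the remaining liquid protein tumbles faster, preserving more signal during transfer. A forced decay would hide this, and a rise need not mean more liquid. Fit the first two days' slopes separately and describe solid growth from CP. Because reports from different labs conflict, inspect your own late integrals and linewidths before choosing an INEPT curve.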